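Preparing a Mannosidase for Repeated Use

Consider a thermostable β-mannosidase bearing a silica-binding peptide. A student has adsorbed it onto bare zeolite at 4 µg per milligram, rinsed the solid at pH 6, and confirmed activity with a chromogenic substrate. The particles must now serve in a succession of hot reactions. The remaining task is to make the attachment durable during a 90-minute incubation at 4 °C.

Under these conditions, insufficient crosslinking is the main hazard. Retention requires a protein network, because the mineral has no amines, and the customary 0.5% glutaraldehyde can leave about half the activity elutable. Use 10% instead, mixing two volumes of 25% stock with three of buffer and adding 100 µL per 5 mg of solid.

After incubation and washing, verify retention with 1 M betaine, which should strip an uncrosslinked control. This concentration rests on few enzymes. When material permits, test 0.5% through 10% and adopt the lowest that prevents elution while preserving activity.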